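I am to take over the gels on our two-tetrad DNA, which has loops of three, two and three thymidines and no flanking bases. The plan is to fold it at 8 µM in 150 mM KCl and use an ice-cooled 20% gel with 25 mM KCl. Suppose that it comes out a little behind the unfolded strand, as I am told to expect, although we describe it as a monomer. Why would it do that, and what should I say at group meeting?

I can say firmly that this DNA runs at about 15 to 20 bp on a duplex ladder, where multimers also run, and that it is nevertheless mostly monomeric in dilute solution. Its monomer is an anticlockwise chair.

That fold is my best explanation, since mobility follows fold even among DNAs of identical length and composition. But the link is unproven. The strands could instead associate while they migrate, and this DNA does form multimers at 400 µM. So I shouldn't claim that the band is an intact monomer, or that its position shows a dimer.

For our batch, I'll look for imino peaks above 12.0 ppm that vanish immediately in D2O, counting overnight survivors as multimer. I'll also check that heating and cooling curves coincide at 8 µM, using 295 nm and 0.2°C per minute. To probe association cheaply, I'll load equal amounts equilibrated at 1, 8 and 80 µM and see whether the band rises or gains share.

At the meeting, I'll present the fold as the likely cause, rest the monomer claim on solution evidence, and label the band by position only.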